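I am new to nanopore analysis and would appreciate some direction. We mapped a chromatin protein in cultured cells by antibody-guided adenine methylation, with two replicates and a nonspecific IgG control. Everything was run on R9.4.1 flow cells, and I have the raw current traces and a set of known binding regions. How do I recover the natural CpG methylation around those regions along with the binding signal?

Treat these as two calling jobs. Although Megalodon's all-context model lists both modifications, dense 6mA can bring its CpG discrimination close to chance. Nanopolish and nanoHiMe use hidden Markov models and keep nearly all their accuracy. Either will do, since modelling 6mA explicitly adds very little for CpGs.

Start from Guppy's standard high-accuracy basecalls, mapped with minimap2. Index them with Nanopolish and run its `call-methylation` command. A log-likelihood ratio at or above 1.5 means methylated, one at or below −1.5 means unmethylated, and anything between stays out of your fractions.

For binding, have nanoHiMe score 6mA in stretches of about 50 bp, as finer windows cost accuracy. Begin with a strict threshold of 32, then vary it, weighing sensitivity against enrichment over IgG in your known regions. Pair the results using read identifiers and coordinates.

Support for this is limited and does not extend to R10, Dorado, Remora or CpG-specific neural models. Before substituting a caller, test it on amplified DNA given no enzyme, M.SssI, Hia5 or both, and see whether 6mA lowers its CpG accuracy.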